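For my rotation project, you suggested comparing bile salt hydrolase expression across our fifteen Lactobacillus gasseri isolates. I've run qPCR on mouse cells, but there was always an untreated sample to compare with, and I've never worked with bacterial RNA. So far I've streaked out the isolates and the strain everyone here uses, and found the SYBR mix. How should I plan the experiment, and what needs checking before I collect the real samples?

Use the lab strain in place of your untreated sample, as the calibrator in every batch. Grow three independent cultures per strain on different days, anaerobically in MRS at 37°C, and harvest at the same growth phase. Run growth curves first to find mid-exponential phase, probably near an OD600 of 0.5.

The main thing to check is sequence variation, because primer mismatches can masquerade as low expression. L. gasseri can carry more than one bsh gene, so use genomes or sequenced PCR products to design primers in conserved regions of each, giving 80 to 150 bp products. Confirm amplification from every isolate's DNA, with 90 to 110% efficiency. Test recA, rpoB and gyrB as references and keep the steadiest two.

Bacterial mRNA turns over in minutes, so mix 1 to 2 mL of culture straight into RNAprotect. Bead beat to break the tough wall, column purify, treat with DNase, and reverse transcribe about 500 ng with random hexamers, since oligo(dT) won't work. With no introns to span, you need no-RT controls, ideally ten cycles later than the samples.

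Pilot this on the lab strain and two isolates. For the full set, do statistics on the delta Ct values, and freeze spare pellets for an activity assay, since transcript levels may not predict bile salt hydrolysis.

The lab strain may be atypical, so also compare each strain with the isolates' median. Strains favored for easy transformation sometimes lack restriction-modification systems, whose methylation can alter a few genes' expression. That may not apply to bsh, but if the lab strain stands apart, compare its bsh promoters and restriction-modification genes with the isolates'.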